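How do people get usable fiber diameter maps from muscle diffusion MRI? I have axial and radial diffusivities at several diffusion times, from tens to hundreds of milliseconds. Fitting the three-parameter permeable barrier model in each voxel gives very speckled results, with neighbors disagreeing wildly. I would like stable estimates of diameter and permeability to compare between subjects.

The speckle arises because different combinations of membrane time τ and density ζ draw almost the same curve. Constraints help, but your choice of free diffusivity D0 matters most. Borrowing axial diffusivity (AD) directly probably overshoots, which makes diameter too small and permeability too large. Bounding τ leaves most of that diameter error in place.

Start with unconstrained fits to radial diffusivity averaged across a big muscle region in each subject. Work out the cohort's ratio of fitted D0 to mean AD at times over 50 ms. Then hold each subject's D0 at that ratio times their AD, and keep τ near the regional results. Healthy legs suggest about 0.9 and 350–750 ms, although these lack histological confirmation and need recalibrating for other protocols or disease.

Compare subjects using diameter, 2√(D0·τ)/ζ. Permeability is just √(D0/(4τ)), so you have nearly chosen it yourself by then.

Finally, even randomly picked parameters yield believable fibers. See whether your distributions differ from such picks, repeat with D0 10% higher and lower, and retain the regional fits as a reference.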